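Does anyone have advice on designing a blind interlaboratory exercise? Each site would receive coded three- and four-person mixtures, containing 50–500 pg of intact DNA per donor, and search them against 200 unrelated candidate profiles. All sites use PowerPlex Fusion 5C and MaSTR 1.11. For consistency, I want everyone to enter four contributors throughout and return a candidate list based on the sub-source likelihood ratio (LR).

Ask for Overall ("sub-sub-source") LRs instead. Your rule overcounts every three-person sample by one, which sends non-donors' Simple ("sub-source") LRs to anywhere from roughly ten thousand to tens of billions. On Overall, they sit under or around 1.

Drop the fixed count too. Fixing it at three, with no known donor, would make Overall miss most minor or equal donors in your four-person samples. How much multiple runs help with unknown mixtures remains open, but start there. Have sites run every credible count and return Overall lists, marking candidates whose status changes.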